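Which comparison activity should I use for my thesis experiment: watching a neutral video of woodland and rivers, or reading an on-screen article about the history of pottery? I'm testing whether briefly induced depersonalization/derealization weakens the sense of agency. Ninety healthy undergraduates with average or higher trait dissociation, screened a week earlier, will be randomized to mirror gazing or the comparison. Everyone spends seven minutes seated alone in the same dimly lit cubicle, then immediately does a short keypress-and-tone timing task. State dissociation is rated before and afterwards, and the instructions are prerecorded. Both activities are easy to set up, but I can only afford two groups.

With 45 people per group, you have about 80 percent power for a difference of 0.6 standard deviations. Any effect on agency will probably be smaller than the difference in dissociation that produces it, so you have little contrast to spare. Suppose, for illustration, that mirror gazing raises dissociation by one standard deviation and the comparison raises it by 0.4. You would keep only 60 percent of the contrast, and need nearly three times as many participants to recover the power. What matters most, then, is how little dissociation your comparison induces.

Seven minutes of sitting still, alone in dim light, watching slowly changing scenery shares several ingredients with mirror gazing. The gaze settles, little is demanded, and attention can drift into absorption or a dreamy sense of detachment. Emotionally neutral footage can still do that, and you have selected people who are at least averagely prone to it. The video might turn out to be harmless, but the risk runs towards a false null. Your before-and-after ratings would reveal the problem only once the sample had been spent.

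Reading keeps the eyes moving and gives attention a continuing, ordinary job. People can drift off over pottery too, but seven minutes is only about 1,500 to 1,800 words, a manageable stretch for undergraduates. Reading does match mirror gazing less closely in mental effort, though an easy article is unlikely to cause enough fatigue to alter tone timing. Scrolling involves actions with sensory consequences, but a handful of page movements is small beside the repeated keypresses of the task itself. Both options involve a lit screen, so that does little to separate them.

The shared cubicle, duration and prerecorded instructions already deal with setting and experimenter influence, while randomization handles trait differences on average. Testing immediately also suits a state that may fade within minutes, and your existing ratings will show how far the groups separated.

Use the pottery article, in a plainly written version long enough that fast readers are not left staring at a finished page.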